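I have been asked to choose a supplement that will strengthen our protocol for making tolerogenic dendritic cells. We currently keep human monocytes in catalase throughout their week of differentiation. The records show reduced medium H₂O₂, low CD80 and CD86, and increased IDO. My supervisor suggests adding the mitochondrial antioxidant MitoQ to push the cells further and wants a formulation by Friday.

My choice depends on which way oxidants moved inside these cells, and the records only cover the medium. After days in catalase, the intracellular signal can be roughly half again as high, apparently because cells produce more oxidant. If that drives our phenotype, MitoQ would undo the properties we want.

I will split each donor's cells four ways: vehicle, catalase, MitoQ, and both agents. I'll titrate MitoQ around 20 nM, looking for lower oxidant signal with intact viability. From the same wells, I need supernatant H₂O₂ by Amplex UltraRed with peroxidase, CellROX fluorescence, CD86 and IDO. I'll subtract each arm's unstained median from its CellROX median, then divide treated by untreated within each donor.

If catalase brightens the cells and MitoQ brings CD86 up and IDO down, increased intracellular oxidants are implicated, and I will reject the supplement. If MitoQ imitates or strengthens catalase's effect, it remains a candidate. Evidence for the rise is limited, so our own cultures must decide. On Friday I can deliver this design, with the formulation to follow.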